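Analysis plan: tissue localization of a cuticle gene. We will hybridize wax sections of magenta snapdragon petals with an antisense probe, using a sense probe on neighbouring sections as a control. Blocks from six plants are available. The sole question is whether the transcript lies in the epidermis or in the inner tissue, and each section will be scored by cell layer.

Slides will go directly to dewaxing. Limited evidence indicates that snapdragon petal colour can persist in wax sections and be lost in subsequent processing, so sections are worth photographing beforehand when expression is to be related to pigment. Here, colour plays no part in the question, and the layers can be recognized by position and cell shape on the finished slide. We will therefore hybridize by the standard protocol, compare antisense with sense sections, and score the signal as epidermal, internal, both or absent.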